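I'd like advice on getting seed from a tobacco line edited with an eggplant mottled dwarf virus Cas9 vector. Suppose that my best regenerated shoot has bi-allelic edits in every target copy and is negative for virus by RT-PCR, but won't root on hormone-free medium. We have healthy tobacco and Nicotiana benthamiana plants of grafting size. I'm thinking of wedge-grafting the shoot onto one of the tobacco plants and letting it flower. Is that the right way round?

Yes, put your shoot on top. Position matters when tobacco still has to receive the vector from an N. benthamiana partner, where being the rootstock gives about three times the leaf editing. Your shoot already has its edits and is free of virus, so nothing needs delivering. It only needs roots.

Wedge-graft it onto the healthy tobacco, keep it humid for about a week, and harden it off gradually. Remove rootstock suckers so that all flowers come from the edited scion. Bag the flowers, collect selfed seed, and run the usual genotyping and RT-PCR on the progeny.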